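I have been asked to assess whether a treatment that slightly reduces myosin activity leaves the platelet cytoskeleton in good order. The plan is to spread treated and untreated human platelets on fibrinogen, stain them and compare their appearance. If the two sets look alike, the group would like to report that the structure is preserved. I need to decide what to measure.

Looking alike is too weak a test. Under mild blebbistatin inhibition, human platelets on fibrinogen keep their confocal shape and nearly the same adhesion length, yet their actin bundles carry less signal per width, their myosin clusters dim and their vinculin clusters grow larger and sparser. Probably enough myosin activity remains for shape but too little for tight packing. Whether other inhibitors do this is unsettled, so I can't assume ours spares it.

I therefore need super-resolution, with vehicle and 3 μM blebbistatin from the same donors. I'll stain everything in one batch so that labelling can't masquerade as biology.

From τSTED images at 20 nm per pixel, I'll integrate actin across each bundle and divide by width, and take the median brightness of thresholded myosin IIA clusters. From STORM, I'll get vinculin cluster area and density, starting DBSCAN at 17 nm and 15 points within adhesions.

Blebbistatin should lower actin per width; otherwise I must fix the assay. With that control working, I'll report preserved structure only if the treated group matches vehicle on all three readouts.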